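How do you tell a dead parasite from a dawdling one? Biologists count Toxoplasma survivors by the holes they make in a layer of cells. Under the drug atovaquone, certain mutants leave none within the usual week, yet plenty by day twelve. Any test that requires something to accumulate is measuring speed as well as ability.

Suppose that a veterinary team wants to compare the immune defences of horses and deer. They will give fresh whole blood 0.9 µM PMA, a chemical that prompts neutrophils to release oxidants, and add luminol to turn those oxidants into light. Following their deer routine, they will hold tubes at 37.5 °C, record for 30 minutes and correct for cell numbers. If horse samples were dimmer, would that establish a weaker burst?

One contestant has set the length of this race. Whenever that happens, a slower rival loses credit for everything it does after the finish. The deer routine serves as the parasitologist's week, and the horse cells as the living mutants that have yet to leave their mark. The team would underestimate the horses, and might announce a weakness that was really a delay.

Horse blood under these conditions does not reach full brightness until about 50–60 minutes, whereas deer and several other mammals are reported to peak at 10–15. The lag remains unexplained, and the estimate rests on limited evidence. The team should read both species every 5 minutes for at least 90 minutes, and go on longer if any sample is still brightening. They can then compare the height and the timing of the peaks separately.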